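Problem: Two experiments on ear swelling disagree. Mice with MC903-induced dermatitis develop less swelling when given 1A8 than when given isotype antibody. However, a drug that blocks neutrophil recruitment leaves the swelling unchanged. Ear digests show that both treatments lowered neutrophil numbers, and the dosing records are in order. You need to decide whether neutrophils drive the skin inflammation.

Possible cause: The antibody may also have removed eosinophils. These cells can display Ly6G during type 2 inflammation, and a neutrophil count will never reveal their loss. The evidence comes largely from lung, so check your own tissue.

Diagnosis: Stain inflamed ears from mice that never received 1A8, and judge eosinophil Ly6G against a fluorescence-minus-one control. Then count both granulocyte populations per ear in every group. Keep Ly6G out of the gates, since treatment blocks its detection and a Ly6G-negative gate omits the eosinophils at risk. Find eosinophils by CD11b, Siglec-F and high side scatter, and confirm identities by cytospin. Calculate percent loss as 100 × (1 − treated count / isotype count).

Remedy: If eosinophils are down, run anti-CCR3 beside its own isotype. It must leave neutrophils intact and match or exceed the eosinophil loss caused by 1A8. If swelling persists, eosinophil loss alone is an unlikely explanation. If swelling subsides, it could explain both antibody effects, and giving 1A8 to eosinophil-deficient mice can expose any separate neutrophil role. Meanwhile, attribute the result to anti-Ly6G treatment.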